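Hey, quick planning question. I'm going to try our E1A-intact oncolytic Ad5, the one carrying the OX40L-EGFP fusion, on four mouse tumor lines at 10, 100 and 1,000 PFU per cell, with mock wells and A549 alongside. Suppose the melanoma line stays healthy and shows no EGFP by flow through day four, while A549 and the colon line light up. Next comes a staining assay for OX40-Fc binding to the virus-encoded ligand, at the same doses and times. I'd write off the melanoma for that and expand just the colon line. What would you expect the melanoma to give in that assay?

Could the melanoma make the ligand without making EGFP? They are one fusion protein, so they are translated one for one. The colon line shows that the construct is expressed and fluoresces in mouse cells. A dark melanoma therefore probably makes very little ligand.

Did it get enough virus and time? The top dose is 1,000 PFU per cell, across a hundredfold range. Adenoviral expression usually appears within a day or two, and EGFP matures in roughly an hour. Four days is ample. Could expressing cells have died before you saw them? Healthy cultures and no signal throughout make that unlikely on any useful scale.

Does it matter why the cells are dark? Entry might be poor, or expression might be blocked after entry. Human Ad5 often replicates poorly in mouse cells, so survival alone says little. But either block removes the ligand along with the fluorescence.

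Could staining pick up what EGFP misses? A bright stain can detect fewer molecules than EGFP can against cellular autofluorescence. That leaves room for a faint shift. Still, expression would have to stay below the EGFP limit even at your highest dose. I would not expand a line for that. Could the inoculum supply ligand? The fusion is not a capsid protein, and substantial carryover should bring its fluorescence too. Any native ligand or nonspecific Fc binding should also appear in mock wells.

I expect the melanoma to give OX40-Fc binding at or near mock levels at all three doses through day four. I am quite sure of that for this virus under these conditions. Drop it from the binding assay and expand the colon line, keeping your mock wells and A549 alongside.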